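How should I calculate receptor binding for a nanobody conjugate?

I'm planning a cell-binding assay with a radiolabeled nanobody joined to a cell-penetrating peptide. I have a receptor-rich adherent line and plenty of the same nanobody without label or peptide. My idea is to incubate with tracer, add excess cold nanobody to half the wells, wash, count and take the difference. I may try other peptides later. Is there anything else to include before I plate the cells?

Yes, include receptor-free cells, both with and without your blocker.

Your difference tells you how much binding the cold nanobody prevents, but it doesn't identify the site. An anti-EGFR nanobody carrying L-penetratin binds nominally receptor-negative HEK293 cells, and peptide-free nanobody blocks part of that binding. Testing the plain labeled nanobody won't warn you, because it barely binds those cells and is completely blocked on receptor-rich ones.

That happens in monolayers at 37 °C with picomolar tracer and micromolar blocker. Whether it carries over to other conjugates or conditions isn't established, so check yours as follows.

1. Get cells verified to lack the receptor, preferably a knockout of your own line. With merely nominal negatives, you couldn't tell off-target competition from binding to a trace of receptor.

2. Set up four groups in replicate: positive cells with tracer, positive cells with tracer and blocker, and the same pair on negative cells. Keep cell numbers, concentrations, timing, temperature and washing matched.

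3. Work out total minus blocked counts separately for each line.

4. See whether the negative cells lose more counts than replicate scatter explains. If so, some of your blockable signal doesn't depend on the receptor.

5. In that case, start by trying (positive total − positive blocked) − (negative total − negative blocked). This hasn't been shown to recover true receptor binding, and it treats the displaceable background as the same on both lines. Call it an estimate and show the uncorrected difference next to it.

6. Repeat the controls for every peptide and stereoisomer you try, since they behave differently.

Don't skip the control and write "at least this much is receptor-bound." Incomplete competition pushes the difference down, but displaced off-target binding pushes it up, so it isn't a safe floor.

Plate all four groups, and use the word "blockable" for your difference until you have compared them.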